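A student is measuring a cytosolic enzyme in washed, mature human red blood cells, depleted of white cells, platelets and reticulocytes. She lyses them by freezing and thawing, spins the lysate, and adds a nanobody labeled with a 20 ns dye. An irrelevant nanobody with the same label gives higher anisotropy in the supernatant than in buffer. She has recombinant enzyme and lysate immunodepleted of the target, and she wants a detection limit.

**1. Most people would begin by checking optical background and protein effects. Is that right here?**

Yes. In freeze-thaw lysates of nucleated cells, the first suspect would be dissolved DNA and RNA, which survive a hard spin and can slow a long-lifetime probe. Those samples need nuclease digestion before anything else. Mature human red cells, however, have no nucleus and very little RNA, and the blood cells that would supply nucleic acids have been removed. Digestion has little to offer, so she can proceed with the ordinary checks. Hemoglobin deserves attention because it is abundant and absorbs visible light strongly.

**2. How should she trace the offset?**

She should first read probe-free lysate in both polarization channels at the assay settings. Those intensities reveal scatter and autofluorescence, and she should subtract them from the corresponding sample intensities before calculating anisotropy. Next she should measure absorbance at the excitation and emission wavelengths, because strong absorption weakens the probe signal and makes stray light more important.

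She should then read the control nanobody across a dilution series. An offset remaining after optical correction could reflect nonspecific binding or viscosity from concentrated protein. Adding excess unlabeled irrelevant nanobody can expose saturable nonspecific binding. She should choose a dilution that keeps the offset small while leaving enough target to measure.

**3. How does she obtain the detection limit?**

She spikes recombinant enzyme into the immunodepleted lysate, stays below probe saturation, and keeps the amount of lysate identical in every well. After 10 minutes with probe, she reads each standard and subtracts a parallel aliquot containing the irrelevant nanobody. She fits corrected anisotropy against concentration over the linear range. The limit is 3.3σ/slope, where σ is the standard deviation of replicate target-free blanks processed the same way. Multiplying by the dilution factor expresses that limit in terms of the original lysate.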